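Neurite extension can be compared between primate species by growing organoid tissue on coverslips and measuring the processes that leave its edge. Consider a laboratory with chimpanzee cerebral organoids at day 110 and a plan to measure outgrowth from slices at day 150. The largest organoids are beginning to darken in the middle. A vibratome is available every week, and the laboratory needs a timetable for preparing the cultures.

Leave the organoids whole until about day 145, then cut and plate them in one session. Slicing now would relieve the starving centres, but slices that float for even a few days can fail to stick to coated glass. Core necrosis is the smaller cost, because the dead tissue tends to drop out and leave a living ring that sprouts.

Treat the coverslips overnight with 0.1 mg/mL poly-D-lysine, then rinse and dry them. Next day, coat them with Matrigel for one hour at 37°C and rinse with saline. Embed the smaller organoids in 3% low-melt agarose and cut 200–250 µm sections in ice-cold buffered saline. **Allow only 1–3 hours of incubator recovery before plating.** Transfer sections with healthy rims using a wide-bore tip, add medium gently, and refresh it after two days. Expect processes within about four days, and stain to separate neurites from astrocytic extensions.

This timing rests on limited qualitative evidence and may vary between species. Before adopting any delay, compare the attachment of fresh and held slices from one batch.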